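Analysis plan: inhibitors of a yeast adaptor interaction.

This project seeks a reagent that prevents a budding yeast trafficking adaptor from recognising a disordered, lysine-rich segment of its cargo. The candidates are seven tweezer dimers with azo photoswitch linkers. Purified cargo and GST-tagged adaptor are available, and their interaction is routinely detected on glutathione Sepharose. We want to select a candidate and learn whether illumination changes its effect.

Selection will rest on solution fluorescence anisotropy. Such dimers can bind Sepharose, so pull-downs could reward poor adsorption and overlook effective inhibitors.

We will preincubate 50 nM Cy5-labelled cargo peptide with solvent or 20 µM compound, after confirming solubility. E and Z isomers will be tested separately, following 520 nm and 365 nm irradiation respectively for arylazopyrazoles. Adaptor will be added afterwards on a fixed schedule, because preformed tight complexes may resist displacement. Its stock will contain matching peptide and compound concentrations.

Curves will be fitted to r = r0 + (rmax − r0) × [S − √(S² − 4Fx)]/(2F), with S = F + x + KD. F is total peptide, x is total adaptor, and r0 and rmax are the starting and saturated anisotropies.

The endpoint is apparent KD divided by solvent KD. Unsaturated titrations will be extended, and candidates unresolved by confidence intervals will tie. We will check intensity, free dye, drift and aggregation.

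Evidence for this approach is narrow, so we will seek full-length confirmation, using pull-downs only where bait-free beads retain neither colour nor compound-dependent prey.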